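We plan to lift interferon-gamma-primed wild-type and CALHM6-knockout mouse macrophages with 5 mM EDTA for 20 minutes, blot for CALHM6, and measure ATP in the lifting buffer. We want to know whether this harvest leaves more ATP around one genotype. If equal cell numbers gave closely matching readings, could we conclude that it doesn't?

A positive blot beside a negative activity reading often gives me pause, because protein that hasn't reached its post can pass for protein that doesn't work. Unlike CALHM1, CALHM6 shows no detectable release during brief chelation, probably because it remains inside the cell. Revealing its contribution takes about three hours with poly(I:C), LPS and 1 mM ARL 67156 in ordinary medium.

However, that only deceives someone asking what the channel can do. You are asking what your harvest does. The channel may well stay internal throughout, but ATP that it never releases cannot enter your buffer. Run the comparison as planned, and take matching readings at face value.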